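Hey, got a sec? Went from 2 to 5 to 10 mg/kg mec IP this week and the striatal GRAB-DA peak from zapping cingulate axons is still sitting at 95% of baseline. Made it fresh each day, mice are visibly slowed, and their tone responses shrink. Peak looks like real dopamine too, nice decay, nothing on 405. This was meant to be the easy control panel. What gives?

My best bet is the IP route. Even at 10 mg/kg, mecamylamine can shrink sensory responses yet spare dopamine evoked by optogenetic stimulation of cortical axons, possibly because such strong drive overcomes a partial block. Your peak could still be nicotinic, and with the mice already slowed, I'd go local rather than higher.

First, though, assuming the zapping is optical, rule out the stimulation light itself. A flat 405 channel doesn't exclude a wavelength-specific artifact, and a visible flash can evoke real dopamine. Deliver the same train with the light blocked at the ferrule, then test an opsin-negative mouse. If the peak survives the blocked ferrule, shield the connection and add a masking light. If you're stimulating electrically in striatum, direct activation of dopamine axons becomes the top suspect, and I'd switch to an opsin.

Next, infuse at the recording site through an optofluid cannula (a fiber with a drug channel), which may mean a new cohort. Record a baseline, start with 2 µg/µL mec at 0.06 µL/min for about 10 minutes, and record again, with saline sessions in the same mice. Include single pulses and settings giving about half the maximal response, since strong trains can saturate the sensor, but don't count on weaker stimulation rescuing the IP experiment. In dorsomedial striatum, look for a drop of roughly half or more. Other regions may differ. Concentrated mec can also block NMDA receptors, so confirm with local DHβE.

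If local block does nothing, inactivate the ipsilateral VTA/SNc with muscimol in a separate session, since spikes can travel backward and through collaterals to recruit dopamine neurons. Loss with muscimol points to that route. Check the histology too, since opsin in dopamine axons would bypass both, particularly if you used a retrograde virus.

Without cannulas, the quickest fallback is a striatal slice with and without DHβE, which removes the long loop. That tests whether your axons can drive release through cholinergic interneurons, though not how much of your in vivo peak depends on it.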